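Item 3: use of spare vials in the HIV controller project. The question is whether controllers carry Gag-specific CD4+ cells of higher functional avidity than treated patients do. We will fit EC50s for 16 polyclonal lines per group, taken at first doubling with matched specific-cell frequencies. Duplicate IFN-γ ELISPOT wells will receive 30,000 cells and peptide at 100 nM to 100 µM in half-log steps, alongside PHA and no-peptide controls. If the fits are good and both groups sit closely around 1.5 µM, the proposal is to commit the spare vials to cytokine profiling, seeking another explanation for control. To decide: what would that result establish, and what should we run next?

An EC50 of 1.5 µM sits comfortably within the proposed range, so the fits could well be good. But whose avidity would they describe? A polyclonal line is a mixture, and its midpoint mostly reflects its commonest responders.

Suppose 1 percent of the 30,000 cells respond, giving 300 spots at plateau, and that in controllers a twentieth of those have an EC50 near 1 nM. That thousandfold more sensitive minority could matter greatly when antigen is scarce. Yet it would contribute only 15 spots and shift the overall midpoint by about 10 percent, which is little beside threefold dose steps and donor variation.

Would it show at the bottom of the curve? At 100 nM it is already saturated, while the majority, assuming a simple saturation curve, contributes about 19 spots. With duplicate wells, the extra 15 could easily be absorbed into a fitted baseline or a shallower slope. At 10 nM, however, the majority gives about two spots and the minority still gives about 14. The clearest separation therefore lies below the lowest planned dose.

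Matching specific-cell frequencies removes a difference in total responders as an explanation, and harvesting at first doubling limits distortion by culture. PHA and no-peptide wells establish responsiveness and background. None of these reveals a small sensitive subset. Similar EC50s would thus establish that the bulk of the cultured responders have similar avidity, leaving open whether controllers also carry much more sensitive cells.

The spare vials should go first to a titration extending from 100 nM down to about 10 pM, with a saturating reference dose. Use enough replicate low-dose and no-peptide wells to resolve a few spots, and compare groups on the fraction of the maximal response persisting at low doses. If controllers retain more, pursue those high-avidity cells. If both groups fade together, cytokine profiling becomes the sensible next step.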